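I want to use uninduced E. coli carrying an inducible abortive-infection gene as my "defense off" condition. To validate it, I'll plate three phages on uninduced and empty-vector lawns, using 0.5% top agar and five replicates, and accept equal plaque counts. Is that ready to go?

You're inferring zero effect from an endpoint that can tolerate considerable impairment. Microscopists face this when counting protein-coated parasite vacuoles: one that loses much of its coating is still scored positive.

Likewise, leaky expression could reduce phage progeny while probably leaving enough for a plaque. Your "off" cells would be partly defended, shrinking the apparent effect of induction.

Plaque assays can understate defense however many replicates agree, and liquid multiplication can expose it. Infect equally growing uninduced and empty-vector cultures with each phage at 0.001 to 0.01 per cell. Harvest at around three hours, with the control amplified at least a hundredfold but short of its plateau. Remove cells and titer on a defense-free strain. Accept the baseline only if yields also agree over three or more biological replicates.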